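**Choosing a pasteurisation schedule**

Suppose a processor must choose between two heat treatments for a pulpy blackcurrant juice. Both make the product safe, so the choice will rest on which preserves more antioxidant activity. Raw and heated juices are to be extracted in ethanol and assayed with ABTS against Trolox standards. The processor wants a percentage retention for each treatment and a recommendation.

Retention is 100 × heated activity ÷ raw activity, so anything that depresses the two readings unequally distorts it. Removing pulp before the assay can do this. In cloudy sea buckthorn juice, filtering or centrifuging the extract first lowers ABTS and FRAP values, and cuts Folin values by roughly a fifth to a third, depending on the sample. Blackcurrant needs its own check.

Strain each juice through 400 mesh cloth and sonicate 1 mL with 4 mL of absolute ethanol for 30 min. Complete the ABTS reaction on the cloudy extract, then pass it through 0.22 μm Nylon 66 immediately before reading. Filter standards and reagent blanks identically, because any dye caught on the membrane would count as activity. Correct for juice colour with a blank lacking ABTS.

Also assay portions of the raw and both heated extracts clarified beforehand, running each order in triplicate. Agreement permits the quicker order. If the clarified portions read lower, that does not prove the higher values accurate, but it shows that clarification affects the result. In that case, choose the schedule using retentions measured by reacting first.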